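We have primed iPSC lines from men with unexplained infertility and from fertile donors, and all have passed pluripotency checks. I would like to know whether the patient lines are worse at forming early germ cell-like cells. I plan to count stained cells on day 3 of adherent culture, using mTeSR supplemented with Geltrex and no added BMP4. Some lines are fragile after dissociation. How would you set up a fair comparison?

Most people would give fragile cells a day to recover, then add Geltrex as they remove the ROCK inhibitor. That schedule steers even healthy lines into epiblast-like or amniotic cysts lacking germ cell-like cells, so it could hide a real patient difference.

Protect the cells by putting the inhibitor in an early overlay. Seed each line on 1% Geltrex at 30,000 cells/cm² with 10 µM Y-27632. After 2 hours, gently substitute mTeSR containing both 4% Geltrex, mixed cold, and 10 µM Y-27632. Stagger the lines so that all get the same interval. From 24 hours after seeding, feed daily with inhibitor-free overlay.

Score the fraction of all cells co-expressing TFAP2C, SOX17 and NANOG across independent differentiations. Controls should reach a few percent. Also stain spare wells for ISL1, because amnion-like cells supply the inducing signal.

The window is only roughly known, so check each line with overlays at 2, 12 and 24 hours before calling it deficient. This assay measures early specification and cannot show whether a line could make sperm.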